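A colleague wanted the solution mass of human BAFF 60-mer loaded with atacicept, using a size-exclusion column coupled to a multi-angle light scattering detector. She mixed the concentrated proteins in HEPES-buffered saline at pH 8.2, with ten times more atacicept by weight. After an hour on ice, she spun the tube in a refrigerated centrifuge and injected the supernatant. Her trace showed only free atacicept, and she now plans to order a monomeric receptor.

The order is premature, because the complex probably never reached the injector. BAFF 60-mer with excess atacicept precipitates almost completely on ice, so a cold spin leaves little but unbound receptor in solution. Although the deposit resembles a permanently crosslinked network, it dissolves at room temperature into intact, coated particles.

She should chill a few microliters of mixture and let them warm again. If the cloudiness clears, she can repeat the incubation and spin, this time keeping the pellet and checking the supernatant for BAFF before discarding it. She should dissolve the pellet in room-temperature 20 mM HEPES pH 8.2, 130 mM NaCl. Any further spin must also be at room temperature, as must the autosampler, buffer, column and detector, since a chilled sample tray could bring the complex down again.

The complex should elute ahead of free receptor. A peak near the void may include aggregates, so she should examine it by negative stain before trusting its mass. A monomeric receptor becomes worth trying if warming fails to clear the sample.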